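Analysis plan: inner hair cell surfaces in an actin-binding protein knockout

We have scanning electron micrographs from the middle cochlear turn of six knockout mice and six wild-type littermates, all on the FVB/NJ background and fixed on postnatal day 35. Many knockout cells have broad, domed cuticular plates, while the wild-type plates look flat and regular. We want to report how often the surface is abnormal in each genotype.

Score the knockouts directly against their littermates, using the flat, regular plate as the standard. That standard becomes misleading in FVB/NJ mice by about four months, when normal plates can enlarge and carry a small knob that resembles swelling. These animals are all five weeks old, an age at which normal plates are still regular, so that change cannot explain the domes. With genotype concealed and the viewing angle held constant, divide abnormal plates by plates examined for each mouse, and compare those fractions between genotypes.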